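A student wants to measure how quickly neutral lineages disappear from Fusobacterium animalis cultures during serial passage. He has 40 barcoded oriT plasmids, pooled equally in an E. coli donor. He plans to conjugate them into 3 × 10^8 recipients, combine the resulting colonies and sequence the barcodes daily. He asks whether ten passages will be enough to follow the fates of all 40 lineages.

**1. What must he settle before passage number?**
He needs enough founders. At 10^-8 to 10^-7 transconjugants per untreated recipient, he gets only 3 to 30.

**2. How large should the mating be?**
A 95% chance of including every barcode requires 40 × ln(800), or about 270, founders. That takes roughly 3 to 30 billion untreated recipients.

**3. What could reduce that requirement?**
Soaking recipients for 15 minutes in 12% ethanol, then washing before mating, may cut it about fourfold. Warming to 42°C has no demonstrated benefit. With evidence limited to one strain, he should first check yields against untreated cells.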